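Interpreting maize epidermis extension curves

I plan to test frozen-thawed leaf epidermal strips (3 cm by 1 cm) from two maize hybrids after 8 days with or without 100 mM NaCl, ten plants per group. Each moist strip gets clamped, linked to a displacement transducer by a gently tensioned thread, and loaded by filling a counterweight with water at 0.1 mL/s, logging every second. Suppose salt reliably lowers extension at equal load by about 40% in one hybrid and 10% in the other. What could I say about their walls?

The obvious reading is that salt makes the epidermal walls less extensible, and does so much more in one hybrid than in the other. Freezing and thawing removes turgor and stops metabolism, so the resistance you measure comes essentially from the wall network, and differences in the plants' water status at harvest cannot directly account for it.

One thing that could undermine this is the tension on the thread, which stretches each strip a little before recording begins. To matter, it would have to use up a substantial part of the extension, and do so differently enough among groups to produce the gap between 40% and 10%. Your counterweight gains 0.1 g each second, which is about 1 mN per second, or 6 g per minute. A gentle steadying tension, at a rough guess a few tenths of a gram to a gram, therefore equals only the first few seconds of filling. It mostly takes up slack, and all four groups receive it. A more compliant strip would lose slightly more of its early extension to that preload, but this is a small shift in the starting point and is not a credible source of a fourfold difference in salt response.

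Compare extension as a fraction of the initial clamped length over the same load range, with each plant as one replicate, and test the interaction between hybrid and salt. Because the load rises continuously, the curves describe overall extensibility, combining elastic and irreversible deformation of the wall material in the strip.

The straightforward reading holds. You could say that eight days of 100 mM NaCl stiffened the epidermal walls markedly in the first hybrid and only slightly in the second, which retained most of its extensibility.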